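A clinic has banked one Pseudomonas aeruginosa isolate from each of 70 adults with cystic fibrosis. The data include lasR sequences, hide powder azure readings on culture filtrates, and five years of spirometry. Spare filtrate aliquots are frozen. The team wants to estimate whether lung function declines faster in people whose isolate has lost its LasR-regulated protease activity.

A filtrate can digest hide powder normally after losing most of its LasR-regulated protease activity. Whether this happens depends on strain background, so reference controls cannot exclude it. Grouping by hide would thus place some deficient isolates among the intact ones, mixing the patient groups and tending to shrink any real difference in decline.

The grouping must instead follow the affected enzymes. Casein clearing reflects AprA, LasB and protease IV, while elastin digestion mainly reflects LasB, so use both.

Match filtrates by harvest OD600. Put 30 µL on a 6 mm disk on skim milk agar and measure clearing beyond the disk after 16 hours at 37°C. Digest Elastin-Congo Red with the same filtrate, centrifuge, and read blank-corrected A495. Convert both to relative activity using wild-type dilutions.

Without seeing genotypes or spirometry, set thresholds between proficient and deficient controls. Assign reduced when both are low and intact when both are retained. Retest splits and report persistent ones separately. Only then compare lung function slopes. Hide's general error rate is unknown, so no correction factor can replace reassaying.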